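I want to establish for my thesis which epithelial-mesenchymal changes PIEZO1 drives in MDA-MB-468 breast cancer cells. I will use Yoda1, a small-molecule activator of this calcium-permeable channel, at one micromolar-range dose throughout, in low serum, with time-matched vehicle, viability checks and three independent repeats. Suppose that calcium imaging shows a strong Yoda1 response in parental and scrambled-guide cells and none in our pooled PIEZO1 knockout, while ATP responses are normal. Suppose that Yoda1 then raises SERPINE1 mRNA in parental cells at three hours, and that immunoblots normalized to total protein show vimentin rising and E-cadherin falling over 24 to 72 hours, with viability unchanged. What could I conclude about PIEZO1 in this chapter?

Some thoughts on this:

The loss of the Yoda1 calcium response in the knockout, with ATP responses intact, tells me that this response needs PIEZO1 and that the cells can still mobilize calcium. The scrambled guide controls for the editing procedure. A pool can retain unedited cells, but with no detectable response, too few remain to undermine that reading.

The marker changes, though, were measured only in parental cells. Calcium imaging covers minutes, while SERPINE1 is measured at three hours and the proteins over days. Yoda1 is a hydrophobic compound present at micromolar concentration throughout, and any action on another target that doesn't raise calcium would be invisible in the imaging. SERPINE1 responds to many stresses and to TGF-beta and growth factor signalling, which can also shift vimentin and E-cadherin. A cell without PIEZO1 could therefore lose the calcium signal and still show all three changes. Vehicle controls and repeats can't separate these explanations, because an off-target effect would be just as drug-dependent and reproducible.

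Could the culture conditions be responsible instead? Low serum and increasing time in culture affect these markers, but the time-matched vehicle shares both. Selective death of the more epithelial cells is unlikely with viability unchanged, and total protein normalization avoids a drifting housekeeping reference. I accept the changes as real effects of the compound. Their dependence on the channel remains open, and it could differ between markers, since each has its own regulation.

As it stands, the chapter could conclude that PIEZO1 mediates the acute calcium response to Yoda1, and that Yoda1 induces EMT-like marker changes. I am confident that these data cannot yet show that PIEZO1 drives those changes, and I consider misattribution a substantial risk, though results differ between labs, and Yoda1's slow effects often do disappear with PIEZO1 loss. I would repeat the SERPINE1, vimentin and E-cadherin measurements in knockout and scrambled cells side by side, with the same dose, times and vehicle, and credit PIEZO1 only with the responses that the knockout abolishes or clearly reduces.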